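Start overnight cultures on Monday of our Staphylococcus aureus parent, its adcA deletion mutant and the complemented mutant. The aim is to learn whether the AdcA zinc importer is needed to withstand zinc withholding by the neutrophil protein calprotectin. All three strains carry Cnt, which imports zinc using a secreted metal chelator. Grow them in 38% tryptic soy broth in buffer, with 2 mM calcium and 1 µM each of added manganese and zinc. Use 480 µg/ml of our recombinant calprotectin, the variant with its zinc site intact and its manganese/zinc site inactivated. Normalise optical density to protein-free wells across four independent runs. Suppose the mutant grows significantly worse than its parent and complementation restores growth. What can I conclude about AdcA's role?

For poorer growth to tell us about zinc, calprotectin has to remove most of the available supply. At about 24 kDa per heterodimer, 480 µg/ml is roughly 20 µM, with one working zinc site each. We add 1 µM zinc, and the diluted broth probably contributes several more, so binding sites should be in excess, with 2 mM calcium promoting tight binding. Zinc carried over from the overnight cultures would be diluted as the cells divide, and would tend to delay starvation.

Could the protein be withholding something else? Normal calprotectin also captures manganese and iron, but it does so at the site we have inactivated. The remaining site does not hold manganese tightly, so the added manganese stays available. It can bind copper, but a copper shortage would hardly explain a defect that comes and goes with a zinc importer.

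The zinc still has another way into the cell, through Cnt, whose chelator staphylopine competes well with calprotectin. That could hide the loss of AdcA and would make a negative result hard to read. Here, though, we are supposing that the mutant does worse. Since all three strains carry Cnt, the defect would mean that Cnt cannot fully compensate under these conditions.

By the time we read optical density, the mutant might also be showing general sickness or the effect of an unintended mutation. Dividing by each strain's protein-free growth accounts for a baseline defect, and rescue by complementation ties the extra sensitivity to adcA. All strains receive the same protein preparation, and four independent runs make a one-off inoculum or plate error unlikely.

So the defect would be real, but our aim concerns natural calprotectin, and we have changed the mixture of metals the cells face. Zinc is scarce in our wells while manganese and iron stay accessible. Since the mutant depends on a chelator that is not selective for zinc, we should ask whether Cnt is struggling only because of that imbalance.

That is grounds for doubt, but it does not predict what the intact protein will do. It took experiments to show that losing AdcA can carry no detectable cost with native calprotectin, despite its extra zinc site, while the zinc-only form exposes a defect. The leftover metals may obstruct uptake through Cnt, although this is unproven and the pattern has only narrow support.

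The result would establish that AdcA is needed for full growth with this variant, and I would claim no more. We should run the same three strains with wild-type protein alongside it and let that comparison decide AdcA's role. I tentatively expect mutant and parent to grow alike there.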